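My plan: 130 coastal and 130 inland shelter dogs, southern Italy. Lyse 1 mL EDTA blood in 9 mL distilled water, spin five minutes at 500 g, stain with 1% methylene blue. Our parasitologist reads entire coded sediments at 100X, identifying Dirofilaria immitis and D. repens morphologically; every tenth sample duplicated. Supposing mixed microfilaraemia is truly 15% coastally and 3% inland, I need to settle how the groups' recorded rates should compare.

The count begins with the larvae in one millilitre of blood. A mixed infection is recorded only if both species reach the slide, so a very scarce second species can be missed, particularly at a trough in its daily cycle. However, microfilaraemic dogs commonly carry hundreds or thousands per millilitre, and neither species normally disappears from the blood by day. With similar sampling hours, the loss should be modest in both groups.

The larvae then pass through water, the centrifuge and the stain. Water lacks the fixative of the usual Knott method, raising the possibility that they burst or deform. Unlike red cells, though, microfilariae have a tough cuticle and withstand brief hypotonic exposure. Five minutes at 500 g is adequate to pellet them, leaving few in the discarded supernatant, and reading the entire sediment avoids further subsampling. With prompt processing, they should arrive recognisable. Erasing the contrast would require losing about four fifths of coastal mixed cases while losing none inland, which these shared steps cannot plausibly do.

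At the microscope, a single infection could be mistaken for a mixed one. However, D. immitis is shorter, with a tapered head and straight tail, whereas D. repens is longer, with a blunt head and often a hooked tail. A parasitologist can separate them reliably, checking doubtful larvae at higher power. Even if a third of the dogs had single infections and 5% of those were miscalled, the recorded rate would rise by under two percentage points, far short of the twelve-point gap.

The recorded rates should therefore be close to 15% coastally and 3% inland, perhaps slightly lower in both. That means roughly 19 or 20 dogs against about 4. The coastal excess should be clear, although the small inland count makes the fivefold ratio imprecise.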